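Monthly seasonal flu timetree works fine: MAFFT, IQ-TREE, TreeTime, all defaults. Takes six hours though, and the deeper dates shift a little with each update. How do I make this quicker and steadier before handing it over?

I'd stop rebuilding from scratch and fix the root and clock rate, since re-estimating them is the likeliest cause of the drift.

1. Add new sequences to the saved alignment with mafft --add and --keeplength.
2. Give IQ-TREE -m GTR+G, -fast and -T AUTO. Default model selection and tree searching probably take most of your six hours, which the logs will confirm.
3. Root on the same older strain, one that is a reliable outgroup, and run TreeTime with --keep-root. Otherwise it reroots by root-to-tip regression, which can misplace the root even with the rate fixed.
4. Set --clock-rate from your past runs, with --clock-std-dev at about 20% of it and --confidence. Shifts well within those intervals are normal.
5. If it's still slow, subsample by month and region, always retaining the same historical sequences.

Before handing over, pin versions and seeds, compare against one full run, and schedule a yearly rate review.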